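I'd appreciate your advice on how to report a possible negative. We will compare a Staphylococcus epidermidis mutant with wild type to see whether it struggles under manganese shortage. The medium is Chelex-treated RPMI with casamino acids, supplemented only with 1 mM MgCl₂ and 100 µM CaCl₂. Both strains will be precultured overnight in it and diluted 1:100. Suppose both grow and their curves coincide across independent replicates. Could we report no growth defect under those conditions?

People commonly test this by restoring every metal except manganese, and the weakness is that the restored iron can conceal a defect. For the S. aureus ΔrsaC mutant, 1 µM is sufficient. Had your recipe included an iron salt or an iron-containing trace mix, I would ask for a comparison without it, in case your mutant responded the same way.

You are adding back only magnesium and calcium, however, and your preculture uses the same medium. There is no iron supplement to hide anything, so you already have the condition I would have requested.

Run the experiment as written. Start the strains at matching densities, subtract medium blanks, and compare lag, growth rate and final density across the independent cultures. Give the differences with confidence intervals so that readers can see how closely the strains agree. Describe the Chelex treatment, both supplements and the preculture in your methods.

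If the curves coincide, report that the mutant showed no growth defect in Chelex-treated medium without added manganese, iron or zinc.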